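Single-cell Raman spectroscopy is meant to tell, from scattered light, whether an antibiotic affects a bacterium. I read that near the lowest inhibitory dose, some susceptible cells shift one way, some shift the opposite way and others stay put. Their average looks almost untreated, which pushes the call towards resistance.

My other reading was on sequence learning, scored by how much people slow down when a practised series of key presses changes. They start adjusting within a few repetitions, so the mean for a whole block probably understates the first stumble. In both cases, a strong response fades once it is merged with things that behave differently.

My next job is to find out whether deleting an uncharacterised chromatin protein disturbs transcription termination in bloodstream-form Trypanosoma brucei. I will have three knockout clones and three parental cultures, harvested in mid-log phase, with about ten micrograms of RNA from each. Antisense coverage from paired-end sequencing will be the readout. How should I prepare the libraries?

Antisense coverage is another merged number, summing every kind of RNA the library admits, and any kind that holds steady will muffle one that moves. Polyadenylated antisense could be my responding bacteria or my first few key presses, with the remaining antisense as the uneventful majority. If it makes up 2% and rises fivefold, I would see 1.08-fold and call termination normal. Unlike cells or trials, though, these fractions can't be sorted afterwards.

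Libraries depleted of rRNA contain 10–100 times more baseline antisense than poly(A) libraries. That is probably why they miss the peaks near termination sites after loss of the modified DNA base J. Yet they detect the broad rise after loss of histone variant H4v, which poly(A) libraries barely register. My mutant could resemble either.

I will therefore split every sample into a stranded oligo(dT)-selected library and a stranded, random-primed, depleted one. Within each preparation, I will divide mutant by parent in 5 kb windows, using reads per million mapped, and score local peaks separately from rises across whole transcription units.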